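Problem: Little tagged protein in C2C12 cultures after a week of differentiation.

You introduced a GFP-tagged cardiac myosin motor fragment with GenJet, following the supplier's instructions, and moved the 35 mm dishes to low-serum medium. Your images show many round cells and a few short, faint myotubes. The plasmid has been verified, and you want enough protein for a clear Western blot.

Likely cause: The supplier's procedure transfects trypsinized cells in suspension, which impairs later differentiation. Detachment and concentrated polymer may stress the cells, although this is unproven. Plating more cells will not rescue the culture, and mature myotubes transfect poorly.

Remedy: Start again, transfecting attached myoblasts and differentiating them that day.

1. Grow 300,000 cells per dish to about 95% confluence, roughly 36 hours.
2. Let 2 µg plasmid and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes at room temperature.
3. Replace the culture medium with another 200 µL serum-free DMEM, drip on the complexes, and incubate for 20 minutes at 37°C.
4. Add 2 mL warm growth medium and incubate for 3.5 hours.
5. Rinse with PBS. Add 2 mL DMEM with 2% horse serum, 1 µM insulin, 25 mM HEPES, and 1% each of GlutaMAX, nonessential amino acids and antibiotic-antimycotic.
6. Feed daily until day 7.

Before harvesting for the blot, confirm in brightfield that elongated myotubes have formed.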